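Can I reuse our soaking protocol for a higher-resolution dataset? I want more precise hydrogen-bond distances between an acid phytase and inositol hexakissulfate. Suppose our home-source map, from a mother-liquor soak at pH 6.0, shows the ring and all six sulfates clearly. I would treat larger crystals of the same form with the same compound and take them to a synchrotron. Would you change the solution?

I would keep it. Reformulating is worthwhile when a sulfated analogue binds poorly under growth conditions, the likely reason E. coli AppA crystals show no inhibitor after routine soaking. Your map already shows the whole ligand in this crystal form, which a stray sulfate ion could not mimic, so you have no binding problem to solve. A pH shift could only put your resolution at risk. Repeat the mother-liquor soak, keep ligand in the cryoprotectant, and collect your data.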